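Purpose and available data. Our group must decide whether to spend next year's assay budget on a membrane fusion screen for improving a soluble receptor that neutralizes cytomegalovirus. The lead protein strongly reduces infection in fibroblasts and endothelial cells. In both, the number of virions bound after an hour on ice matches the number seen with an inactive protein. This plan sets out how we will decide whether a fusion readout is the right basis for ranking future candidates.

The decision will wait for a binding measurement at 37°C. Ice may capture little beyond heparan sulfate tethering, and a protein with no effect there can still cut warm retention by about half. A fusion screen could then miss much of the useful activity. This discrepancy has little evidence behind it so far, so we will test our own lead.

We will preincubate dual-labeled virus with lead or inactive protein for two hours at 37°C and divide it among cold binding, warm binding and infectivity assays. Warm cultures will receive virus for 20 minutes, then medium with the same protein for 100 minutes before fixation, without protease stripping.

For each cell type, A is the treated-to-control ratio of total particles per cell. P is the equivalent ratio for the fraction of capsids lacking envelope signal.

An A near one with low P supports the fusion screen, especially if a polyethylene glycol pulse rescues infection. Low A favors screening for warm retention, once an early time course excludes degradation. If both fall, we will budget for both readouts.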